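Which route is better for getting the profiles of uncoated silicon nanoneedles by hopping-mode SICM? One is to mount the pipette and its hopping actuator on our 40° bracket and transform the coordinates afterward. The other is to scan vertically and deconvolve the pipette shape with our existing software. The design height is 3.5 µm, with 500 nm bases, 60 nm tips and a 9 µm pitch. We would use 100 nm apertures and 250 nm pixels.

Deconvolution assumes that every surface stops the probe, including those almost parallel to its travel. With current feedback, that assumption can fail. A grazing surface probably impedes too few ions to reach the setpoint, and software cannot restore an object that was never recorded.

Your sidewalls are under 4° from vertical, and the apex is narrower than the opening. Where the software expects fat, full-height peaks, it is likely to receive a nearly level trace and return stubs or nothing.

Use the bracket, because the danger with such needles is disappearance, and turning the pipette toward the wall can make them detectable. With the axis 40° above the substrate, hop more than 5.5 µm and allow for shadows about 4.2 µm long. Level the data and rotate them into the chip's coordinates, then turn the sample to collect the hidden faces. The working range of angles is poorly mapped, so check the first profiles against electron microscopy before relying on them.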